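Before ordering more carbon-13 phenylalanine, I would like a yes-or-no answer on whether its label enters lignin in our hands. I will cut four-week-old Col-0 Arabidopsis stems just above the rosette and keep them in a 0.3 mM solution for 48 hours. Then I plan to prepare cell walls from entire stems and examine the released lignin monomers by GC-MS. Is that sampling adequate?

Yes, it is. The choice of segment matters when you want free labeled pools or flux from a short feed. After six hours at 0.3 mM, for instance, labeled phenylalanine and p-coumarate are around twenty to thirty times more concentrated in the bottom 2 cm than farther up, and a whole-stem extract blurs that difference. You are feeding for 48 hours and asking only whether label reaches lignin. Whole stems suffice for that, wherever along them the labeled lignin lies.

Keep the cut ends submerged over the two days, topping up the solution as needed. Feed a parallel set unlabeled phenylalanine so that you can see the natural isotope background. Rinse and grind the stems, then wash the soluble compounds out of the wall material. Release the monomers by your normal procedure and look for the expected mass shift, clearly above the signal in the unlabeled set.

Report a positive result as incorporation into lignin, without attaching a rate to it. Go ahead with entire stems as you proposed.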